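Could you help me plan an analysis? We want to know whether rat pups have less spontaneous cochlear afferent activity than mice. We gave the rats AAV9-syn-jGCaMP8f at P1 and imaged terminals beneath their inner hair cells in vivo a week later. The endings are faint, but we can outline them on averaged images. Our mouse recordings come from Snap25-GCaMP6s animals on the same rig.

Match the labelling before comparing species. In mice, neonatal viral labelling can lower detected rates roughly tenfold, probably because faint terminals lose small events in noise. Your rats could look quiet for that reason alone. Use a transgenic rat with bright afferent labelling if you can obtain one. Otherwise, report the rat rates as lower bounds and leave the species question open. Whether the shortfall carries over to rats is uncertain, so plot their rates against resting brightness and noise, and benchmark your virus in wild-type mice against your transgenic line.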